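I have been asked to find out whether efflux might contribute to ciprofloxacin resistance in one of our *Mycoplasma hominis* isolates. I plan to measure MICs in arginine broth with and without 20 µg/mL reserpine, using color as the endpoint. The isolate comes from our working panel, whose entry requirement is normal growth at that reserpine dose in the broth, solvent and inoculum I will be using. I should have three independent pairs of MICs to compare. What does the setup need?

My first thought is whether the inhibitor addition could hold back growth unaided. That happens in *M. hyopneumoniae* of the ATCC 25934 lineage, where 20 µg/mL inhibits antibiotic-free cultures and 5 µg/mL leaves them growing normally. Since a color MIC depends on growth, such inhibition could imitate the blocking of a pump.

But membership of our panel already answers that question. This isolate grows normally at 20 µg/mL, and I am changing neither medium, solvent nor inoculum. I have no reason to lower the dose or titrate it again.

I will set up paired ciprofloxacin series with equal solvent, plus the ordinary antibiotic-free wells containing reserpine, solvent or no addition. Once those turn together, I will read the plates and divide the MIC without reserpine by the MIC with it. A ratio of four or more that holds across runs will suggest efflux, though it will not demonstrate transport of the drug. I am going ahead at 20 µg/mL as planned.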